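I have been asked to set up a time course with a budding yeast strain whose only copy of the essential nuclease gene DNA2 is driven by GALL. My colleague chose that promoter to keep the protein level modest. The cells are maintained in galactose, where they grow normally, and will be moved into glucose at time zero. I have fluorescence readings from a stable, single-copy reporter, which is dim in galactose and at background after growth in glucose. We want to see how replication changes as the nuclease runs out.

The off state here is supplied by glucose, and that settles my promoter question. I would worry if these cells had to keep the gene silent in raffinose, where GALL leaks more than GAL1, probably because its broken Gal4 site pair weakens Gal80 repression. My cells never enter that condition. Glucose brings in Mig1, and the reporter agrees that expression is off. Low starting expression also leaves less protein to clear. I will keep GALL, shift to glucose, and follow protein loss and DNA content beside a galactose control.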